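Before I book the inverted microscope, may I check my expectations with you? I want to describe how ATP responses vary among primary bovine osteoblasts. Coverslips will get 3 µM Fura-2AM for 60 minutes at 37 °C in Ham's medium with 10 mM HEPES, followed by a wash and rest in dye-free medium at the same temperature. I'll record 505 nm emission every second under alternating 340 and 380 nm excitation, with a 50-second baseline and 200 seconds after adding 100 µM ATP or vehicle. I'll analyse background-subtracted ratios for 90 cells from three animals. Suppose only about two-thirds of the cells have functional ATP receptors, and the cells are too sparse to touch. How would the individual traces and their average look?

Your cells spend an hour taking up dye in buffered medium, then rest while esterases finish cleaving it. Some dye may enter organelles at 37 °C, but that usually blunts ratios modestly without hiding a strong ATP response.

Their sharpest disturbances are the move to the stage and the addition itself, since osteoblasts can respond to shear with a calcium rise. To mislead you, this would have to activate a substantial share of cells. That is unlikely with a few minutes' settling and gentle addition of warm, matched medium, and your baseline and vehicle traces would expose it. With sparse cells, gap junctions cannot recruit neighbours, and any released ATP adds little to 100 µM.

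I would expect about 60 of 90 ATP-treated cells to rise within seconds, peak in roughly 5 to 30 seconds, and decline over a minute or two, some with a plateau or oscillations. The other 30 or so should stay flat, like the vehicle cells. The average will be a smoother transient, about two-thirds the height of the responders' average above baseline, and lower than their typical individual peak because timing varies. Go ahead and book, and report the responding fraction and responder amplitudes separately for each animal.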